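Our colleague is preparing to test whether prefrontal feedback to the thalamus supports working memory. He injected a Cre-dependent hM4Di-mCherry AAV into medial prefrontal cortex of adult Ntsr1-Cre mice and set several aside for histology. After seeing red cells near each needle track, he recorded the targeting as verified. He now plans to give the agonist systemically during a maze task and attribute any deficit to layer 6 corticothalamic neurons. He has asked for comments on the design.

The only evidence that these prefrontal cells are corticothalamic is the name of a line characterized in primary cortex. Systemic agonist will act on whichever cells carry the receptor, so he could suppress an accumbens pathway and credit the thalamus.

Prefrontal findings are mixed and rest on few mice. GN220 can yield a sparse layer 5a population that heavily innervates nucleus accumbens, with no layer 6 cells. A line listed as GN209 yields chiefly layer 6 corticothalamic cells and scattered layer 5 cells. Whether the founder causes this difference has not been tested. Before the maze work, he should do the following, giving priority to the first three steps.

1. Identify the founder line from the colony records.
2. Place the cells against counterstains. Calbindin marks layer 2/3, Ctip2 marks 5b and 6, and FoxP2 marks 6. Layer 5a separates the calbindin and Ctip2 bands. Weak parvalbumin staining in layer 2/3 identifies prelimbic cortex.
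3. Immunostain mCherry and inspect sections every 300 micrometers through the brain, including both accumbens and mediodorsal thalamus. Outline accumbens with calbindin and the ventral tegmental area with tyrosine hydroxylase.
4. Divide axon length by imaged volume and compare targets as ratios within each mouse. Count labeled neurons before drawing conclusions from an empty thalamus.
5. Put the same virus into primary motor cortex of separate mice from this colony. Normal layer 6 labeling there argues against defective mice or virus.
6. Confirm the destinations with retrograde tracer, because layer markers overlap between projection classes.

If layer 6 cells and thalamic axons dominate, he can proceed while acknowledging any layer 5 contribution. If layer 5a and accumbens dominate, this cohort cannot answer his question. FoxP2-Cre is a better route to prefrontal layer 6, but he would then have to account for its projection to the ventral tegmental area.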